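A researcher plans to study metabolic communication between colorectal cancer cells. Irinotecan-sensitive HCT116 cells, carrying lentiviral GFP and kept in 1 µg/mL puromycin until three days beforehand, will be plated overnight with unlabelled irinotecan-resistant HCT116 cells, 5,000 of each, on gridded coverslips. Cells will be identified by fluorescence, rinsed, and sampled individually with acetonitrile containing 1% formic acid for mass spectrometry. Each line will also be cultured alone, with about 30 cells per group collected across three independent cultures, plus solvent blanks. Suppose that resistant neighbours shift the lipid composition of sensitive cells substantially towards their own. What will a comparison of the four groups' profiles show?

GFP expression, lentiviral integration and puromycin selection could each alter metabolism, so some baseline difference between the lines may reflect labelling. However, the sensitive cells carry the same label and selection history both alone and in co-culture, and three days without puromycin allows its acute effects to fade. To mislead, labelling would have to mimic or block a substantial response to neighbours, which is unlikely given its usually modest effects on lipids. It mainly limits attributing every baseline difference to resistance.

Rinsing can disturb small, rapidly turning-over metabolites, while acidified acetonitrile extracts some lipid classes better than others. Membrane lipids are comparatively stable through a brief rinse, and all groups undergo the same extraction. The solvent also quenches GFP, but only after identification. Blanks account for solvent background, and the coverslip surface is common to the groups.

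The comparison should therefore reveal the shift. The two monocultures should have distinct profiles, with co-cultured sensitive cells displaced from their own monoculture towards the resistant cells, probably intermediate or partly overlapping with them. Co-cultured resistant cells should remain near their monoculture unless the influence is reciprocal. This would demonstrate a neighbour-dependent lipid change, although it would not by itself establish acquired drug resistance.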